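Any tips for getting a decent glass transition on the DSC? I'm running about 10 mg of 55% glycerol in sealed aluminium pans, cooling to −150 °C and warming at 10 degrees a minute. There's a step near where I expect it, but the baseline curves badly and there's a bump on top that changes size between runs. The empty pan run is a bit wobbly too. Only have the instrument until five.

Fix the baseline first, since a wobbly empty pan run points to the instrument or pans. My best bet is frost or moisture in the cell. Warm it, check that dry purge gas is flowing, and hold it empty at about 100 °C for 20 minutes. Load only at room temperature, with flat-bottomed, well-centred pans of similar mass, and check that the lids seat properly. Hold for five minutes at −150 °C before heating so the start-up transient clears. If your cooler struggles there, start at −140 °C, as the transition should be around −110 °C.

If the bump is endothermic and sits right on the step, it's probably enthalpy relaxation. That is normal, and its size depends on cooling rate and time spent just below the transition. Use identical controlled cooling and holds every run, ideally 10 °C/min in both directions. If cooling is slower than heating, expect a larger overshoot.

Ice is the other candidate, because 55% glycerol can crystallize at these rates. Look for an exotherm during cooling or above the transition on warming, followed by a broad melt ending near −30 °C. If you see that, cool as fast as the instrument reproducibly allows, or quench the sealed pan in liquid nitrogen and load it cold if your instrument permits. A 65 to 70% sample makes a useful ice-free comparison.

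With the time you have, dry the cell, run one empty pan blank, then cycle one fresh sample twice to room temperature without opening the lid. Weigh it before and after to catch leaks. Matching cycles suggest that the earlier variation came from loading or thermal history. Subtract the blank if it's smooth, and report the onset and midpoint with both rates.

If the baseline still wanders, go to 15 to 20 mg and 20 °C/min for a bigger step, accepting a slightly higher transition temperature. Export the raw data and leave the fitting until after five.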